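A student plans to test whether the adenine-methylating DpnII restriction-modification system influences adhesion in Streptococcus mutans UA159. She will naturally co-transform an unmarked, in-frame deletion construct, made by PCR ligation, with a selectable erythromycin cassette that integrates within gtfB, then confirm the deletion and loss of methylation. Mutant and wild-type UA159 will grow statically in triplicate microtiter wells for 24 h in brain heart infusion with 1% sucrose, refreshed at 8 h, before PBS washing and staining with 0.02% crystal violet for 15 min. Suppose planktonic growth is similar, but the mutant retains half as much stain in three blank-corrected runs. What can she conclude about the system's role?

Attributing the lower staining to DpnII requires that the two strains differ in nothing else relevant to adhesion. The deletion is unmarked and in frame, so effects on neighbouring genes should be small, and a chance second mutation that halves biofilm is unlikely. The selection step, however, introduces a definite second difference: the mutant carries an erythromycin cassette inside gtfB, whereas wild-type UA159 has that gene intact.

That site is not neutral in this assay. GtfB is the glucosyltransferase that makes much of the water-insoluble glucan from sucrose, and this glucan binds S. mutans cells to each other and to the surface. Growth in 1% sucrose followed by washing and crystal violet staining largely measures such glucan-dependent retention. GtfC and GtfD remain, so some biofilm should persist, but losing GtfB could readily account for the whole twofold reduction. The mutant would be expected to stain less even if methylation had no influence on adhesion.

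None of the checks cancels this difference. Similar planktonic growth is expected because GtfB is unnecessary for growth in suspension. Confirming the deletion and loss of methylation shows that the intended change occurred, but does not link it to the phenotype, and all three runs repeat the same confounded comparison.

She can conclude only that the double mutant leaves about half as much stainable, wash-resistant biofilm. Disruption of gtfB is the likeliest cause, and the role of DpnII remains undetermined. She should rebuild the deletion with gtfB intact, using counterselection or a marker at a validated neutral site with a matched control, and then test whether restoring the system reverses any defect. Comparing the present mutant with UA159 carrying only the same gtfB cassette would quickly show how much the marker explains, although that background could conceal any methylation effect that acts through GtfB.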